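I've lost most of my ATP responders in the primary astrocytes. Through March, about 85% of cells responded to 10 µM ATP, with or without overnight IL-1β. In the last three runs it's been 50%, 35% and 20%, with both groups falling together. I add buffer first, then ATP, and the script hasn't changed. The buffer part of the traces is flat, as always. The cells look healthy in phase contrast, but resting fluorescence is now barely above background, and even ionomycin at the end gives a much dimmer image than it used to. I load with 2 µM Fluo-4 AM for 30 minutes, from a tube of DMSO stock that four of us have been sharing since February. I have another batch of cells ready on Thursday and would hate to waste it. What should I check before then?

My best bet is that the shared Fluo-4 AM has gone off. DMSO absorbs water whenever the tube is opened, and the hydrolyzed dye can't enter cells. Dim resting and ionomycin signals, with both groups declining together, point to poor loading, so your cells may still be responding below your detection limit.

Dissolve a new vial in fresh anhydrous DMSO, letting it reach room temperature before opening. Adding 46 µL to 50 µg gives 1 mM. Store single-use aliquots at −20°C, dark and with desiccant, and dilute just before loading. If you have no unopened dye, order it today or borrow some.

Before Thursday, load spare coverslips with the old and new stocks side by side, at 2 µM for 30 minutes with 0.02% Pluronic F-127. Any adherent cells will do for testing loading. Record baseline, ATP and about 5 µM ionomycin in calcium-containing buffer at identical settings, and compare background-subtracted intensities with a March recording. If only the new stock is bright, you have your answer.

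If both are dim, check the microscope next. Compare exposure, gain, filters and illumination power with the March metadata, and image a reference slide or try another microscope, since a failing lamp or light guide can also cause a steady decline. If the optics are fine, make fresh serum-free loading buffer, because serum esterases cleave the dye outside the cells. If cells start bright and fade even in the dark, they are exporting dye, and 1 to 2.5 mM probenecid or imaging at room temperature should help. Keep probenecid as a last resort, as it also affects purinergic signaling.

On Thursday, test one coverslip before loading the rest. If it's still dim, hold the untreated cells for a few days, which astrocytes usually tolerate well. Flag the last three runs for exclusion on loading grounds, set a minimum ionomycin signal for future runs, and warn the other three users.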